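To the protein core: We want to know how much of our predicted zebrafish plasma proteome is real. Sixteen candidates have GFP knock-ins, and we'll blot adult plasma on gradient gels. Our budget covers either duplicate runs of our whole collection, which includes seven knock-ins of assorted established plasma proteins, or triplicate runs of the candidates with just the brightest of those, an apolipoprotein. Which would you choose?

Reply: You are grading a list by how many entries pass a test, so the grade depends on the test as well as the list. Whenever a test overlooks some true cases, those look exactly like wrong entries. An easy positive can't reveal how often this happens, and repetition won't recover something that is missed for the same reason each time.

Your apolipoprotein is that easy positive. In fly hemolymph, anti-GFP blots can miss half or more of the proteins known to circulate, probably because tags hinder secretion or are clipped off, or because faint bands sink into background. I can only suspect the same in fish, but it would make a good list look poor in all three replicates.

So run the whole collection, after checking that the seven resemble your candidates in tagging and cover their range of size, abundance and processing. Add untagged fish for background and an intracellular GFP line for leakage. For every line, require a reproducible band of the expected size that neither control explains. Keep blank standards in the count, and don't excuse them on transcript level, which hasn't been shown to predict misses. Multiply the fraction of standards detected by sixteen, and compare your candidates with that. If three of seven appear, even a perfect list should yield only about seven bands.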